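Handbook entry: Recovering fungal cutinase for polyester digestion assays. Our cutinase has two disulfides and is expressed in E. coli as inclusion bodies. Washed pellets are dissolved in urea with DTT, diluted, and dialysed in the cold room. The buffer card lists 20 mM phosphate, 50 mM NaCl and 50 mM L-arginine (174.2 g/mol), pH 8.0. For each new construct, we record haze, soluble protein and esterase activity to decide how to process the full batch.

That molecular weight identifies arginine free base, which lifts this buffer to roughly pH 10–10.5.

1. Set the phosphate to pH 8.0, add arginine last, and leave it uncorrected, because the alkalinity may help prevent aggregation.
2. Acidify a separate portion to pH 8 for comparison, because the supporting evidence covers only one protein.
3. Dialyse an aliquot against each, keeping exposure cold and brief to limit alkali damage.
4. Choose by total activity at one assay pH, since soluble enzyme can be misfolded.

Exclude constructs that are alkali-sensitive or have isoelectric points near 10.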